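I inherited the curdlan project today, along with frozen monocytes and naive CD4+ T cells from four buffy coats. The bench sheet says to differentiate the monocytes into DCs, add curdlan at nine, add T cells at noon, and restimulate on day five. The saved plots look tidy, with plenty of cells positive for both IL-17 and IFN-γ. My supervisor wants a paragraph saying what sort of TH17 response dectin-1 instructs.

Nine to noon is only three hours. Integrin β8, which these DCs need to activate TGF-β, won't even appear until about eight. So the T cells probably began responding with little to hold IFN-γ down, and the remaining days wouldn't correct that. I could get the opposite answer just by waiting.

I'll thaw cells from the same donors and stagger the curdlan so that 48 h and 3 h DCs are ready together, beside untreated ones. All get T cells at 1:1 for five days. Extra short-primed wells get 20 ng/ml active TGF-β1, and extra long-primed wells get 5 µg/ml anti-TGF-β receptor II.

I need double positives over all IL-17+ cells, alongside overall IL-17+ frequency, which might barely move. If I'm right, waiting or supplementing will shrink the ratio, and blockade will push it back up.

Since 48 h isn't an established optimum, I'll also sample along the way for a reporter assay. Our acid-activation ELISA would only show total cytokine.

For now, my paragraph can say that 3 h priming yielded co-producers, possibly because TGF-β was not yet active.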